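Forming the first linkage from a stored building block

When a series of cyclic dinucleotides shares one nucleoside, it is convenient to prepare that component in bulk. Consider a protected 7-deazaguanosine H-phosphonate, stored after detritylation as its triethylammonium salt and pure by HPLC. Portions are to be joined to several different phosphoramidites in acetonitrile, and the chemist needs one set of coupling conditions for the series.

Simply adding an activator seems sufficient, but no choice of activator compensates for an undissolved salt. Retain the detritylation conditions, which can improve solubility.

Per mmol, combine the salt with dichloromethane (12 mL), water (10 equivalents) and 6% dichloroacetic acid in dichloromethane (12 mL). After 10 minutes, introduce pyridine (18 equivalents), evaporate, and co-evaporate with anhydrous acetonitrile three times. Dissolve the unwashed residue in dry acetonitrile (0.4 M) and add amidite solution (1.3 equivalents), diluting to 0.1 M. Omit activator, since residual pyridinium dichloroacetate probably fills that role. Generality is unproven, so test one portion first.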